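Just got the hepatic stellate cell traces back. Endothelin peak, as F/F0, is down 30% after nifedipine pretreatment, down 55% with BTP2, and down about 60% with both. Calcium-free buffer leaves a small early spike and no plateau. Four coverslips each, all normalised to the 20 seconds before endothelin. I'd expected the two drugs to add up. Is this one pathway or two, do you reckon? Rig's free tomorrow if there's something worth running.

My bet is mostly one shared entry route, probably store-operated or TRPC, on top of a small store release. But these numbers can't exclude two. Independent effects would leave 0.70 × 0.45 of the response, or about 68% inhibition, and four coverslips probably can't separate 60% from either 55% or 68%.

Check raw F0 tonight. Your baseline comes after pretreatment, so a drug that shifts resting calcium also changes F/F0. Nifedipine itself can raise calcium in some fibroblasts. If your stellate cells do the same, that could produce the 30% without any channel block. Compare plateaus too, since the peak mixes release and entry.

Tomorrow I'd run these in order:

1. Apply 50 mM KCl, replacing NaCl, with and without each drug, recording each wash-in from a drug-free baseline. A nifedipine-sensitive KCl rise supports L-type channels. If BTP2 spares it, the overlap could be BTP2-sensitive channels depolarising the cells and opening them. No rise makes an off-target or baseline effect of nifedipine likelier. If nifedipine alone raises calcium, switch to 10 µM diltiazem, also tested alone, since renormalising can't undo altered stores.

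2. Repeat vehicle, each drug and both, recording from before drug addition. Give endothelin after a minute in calcium-free buffer, let the spike settle, then restore 2 mM calcium. If the L-type blocker adds nothing to a maximal BTP2 dose on readdition, that favours a shared route. Further block favours two.

Use a fresh coverslip for every endothelin application, as it barely washes out.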